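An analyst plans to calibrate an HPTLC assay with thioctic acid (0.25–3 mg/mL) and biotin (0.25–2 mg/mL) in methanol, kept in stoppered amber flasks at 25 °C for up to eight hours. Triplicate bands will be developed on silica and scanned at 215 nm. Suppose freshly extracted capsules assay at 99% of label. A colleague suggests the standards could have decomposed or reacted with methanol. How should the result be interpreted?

If the standards lost analyte while standing, they would give less signal per nominal amount, and the fresh capsule extracts would read too high. For capsules truly at 90% of label to appear as 99%, about 9% of the standard would have to disappear within eight hours. The question is whether either compound can react that quickly under these conditions.

Both are carboxylic acids, so they can in principle form methyl esters. However, esterification at a useful rate needs a strong acid catalyst, an activating reagent or considerable heating. These are dilute solutions of weak acids in plain methanol at 25 °C, so conversion over a working day should be negligible.

Thioctic acid does have a strained disulfide ring that can open and polymerise, chiefly on exposure to ultraviolet light or heat. Amber glass and room temperature deal with both. Biotin has a robust ring system, and although its sulfur can be oxidised, appreciable loss within hours would require an oxidant such as peroxide. The stoppers also prevent significant evaporation, which would otherwise concentrate the standards and push the assay low.

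Any remaining change should be well below the ordinary repeatability of HPTLC densitometry, which is roughly 1–3%. The colleague has named possible reactions, but the conditions needed to make them matter are absent, and there is no reason to correct the result or repeat the calibration on that account.

The result should be taken at face value. The capsules contain about 99% of the labelled amount, which agrees with the label claim within normal analytical error.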